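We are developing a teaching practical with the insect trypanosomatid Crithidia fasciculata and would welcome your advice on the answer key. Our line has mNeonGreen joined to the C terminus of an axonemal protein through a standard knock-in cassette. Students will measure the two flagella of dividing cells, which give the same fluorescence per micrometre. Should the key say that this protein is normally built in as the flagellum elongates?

For now, say only that the fusion enters elongating flagella. In the related Trypanosoma brucei, C-terminal tagging can hide late arrival without changing localisation, perhaps by removing 3′ UTR regulation or altering protein contacts. Evidence is slim, so check your own protein. Make an N-terminal mNeonGreen line with the native 3′ UTR preserved, and compare the lines' new-to-old ratios of background-corrected fluorescence per micrometre. If both are near one, your answer is supported. If the added line favours the old flagellum, suspect late incorporation and confirm it by immunostaining untagged cells.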